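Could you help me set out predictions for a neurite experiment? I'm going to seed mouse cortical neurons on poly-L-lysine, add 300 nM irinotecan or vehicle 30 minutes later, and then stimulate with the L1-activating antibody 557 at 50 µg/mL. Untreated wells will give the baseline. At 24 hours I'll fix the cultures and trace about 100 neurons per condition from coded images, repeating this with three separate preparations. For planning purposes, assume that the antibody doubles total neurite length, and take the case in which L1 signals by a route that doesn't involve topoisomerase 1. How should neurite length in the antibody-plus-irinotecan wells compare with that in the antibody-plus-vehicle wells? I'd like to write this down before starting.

If L1 signals without topoisomerase 1, inhibiting that enzyme should leave the response intact unless the drug impairs neurite growth in some other way.

The main candidate is general toxicity, since irinotecan is a cytotoxic drug. Its killing depends largely on replication forks colliding with trapped topoisomerase complexes, however, and your neurons are postmitotic. Potent topoisomerase poisons can also harm neurons by disrupting transcription, but irinotecan is a weak prodrug, roughly a hundred to a thousand times less active than its metabolite SN-38. Conversion should be limited in a cortical culture. To mimic a blocked response, it would have to halve total neurite length, which is unlikely at 300 nM over 24 hours. Irinotecan-only wells and a count of surviving neurons would show any smaller effect.

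That low potency does limit the reverse inference. Unchanged outgrowth would fit your assumption, but would not prove independence from topoisomerase 1 without evidence that the enzyme was inhibited. It doesn't alter the prediction for the case you have specified.

I would write down that antibody-plus-irinotecan wells should have about the same total neurite length as antibody-plus-vehicle wells, with both at about twice the untreated baseline and a ratio between them near 1. For example, if untreated neurons average 100 µm, you should expect about 200 µm in both stimulated groups.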